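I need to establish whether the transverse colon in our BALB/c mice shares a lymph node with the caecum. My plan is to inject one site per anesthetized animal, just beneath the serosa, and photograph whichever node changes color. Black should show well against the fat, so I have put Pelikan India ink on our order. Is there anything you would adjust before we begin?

Order Chinese calligraphy ink, such as AMI, instead. Black inks are not interchangeable here: calligraphy ink remains local yet marks the node in seconds, whereas India ink and graphite leave a spot without visible drainage. Avoid 2% Evans or Chicago blue too, since their spread could make separate territories appear shared.

Evidence across brands is thin, so first check in the ileum that your bottle gives a compact deposit and a dark node within a minute. Then inject 10 µl subserosally at your chosen site, trace the vessel and photograph at one minute.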